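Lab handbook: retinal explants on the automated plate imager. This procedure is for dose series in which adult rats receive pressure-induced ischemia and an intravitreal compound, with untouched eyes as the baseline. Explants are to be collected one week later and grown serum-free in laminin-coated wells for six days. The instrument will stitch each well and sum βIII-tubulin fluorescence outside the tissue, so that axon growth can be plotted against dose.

The baseline eyes have had neither ischemia nor injection, so the wells will differ in glia. Treated explants shed more, including dozens that express βIII-tubulin versus a handful at baseline. The imager sums these with axons, which could inflate apparent growth by an unknown amount.

1. Stain all wells for βIII-tubulin, GFAP and nuclei, because tubulin alone cannot distinguish the two sources.
2. Export coded images with separate channels, so the scorer cannot know the dose.
3. Draw a contour 200 µm outside the entire explant edge. Count the tubulin-positive, GFAP-negative fibers passing it, since these represent axons. This count is used in practice, although its adoption does not rest on benchmarking against area.
4. Trace fibers individually where they meet glia. Axons often follow glial processes, so automatic GFAP subtraction deletes real growth.
5. Log glial outgrowth and double-positive cells separately, to keep that response visible.
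6. Include punctured, injected shams. Ischemia probably prompts the glial response, but the injection procedure might also do so.
7. Plot axon counts against dose.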